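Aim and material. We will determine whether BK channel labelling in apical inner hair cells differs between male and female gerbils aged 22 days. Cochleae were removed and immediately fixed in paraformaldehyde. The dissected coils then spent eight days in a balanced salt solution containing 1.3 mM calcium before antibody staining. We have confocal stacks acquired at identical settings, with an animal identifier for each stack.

A hasty report would blame any weak labelling on eight days in millimolar calcium and discard usable specimens. That concern belongs to living explants. In those, calcium closes most resting transducer channels, fast BK current disappears by about day 5, and the immature inward rectifier returns. Culturing at about 40 µM calcium helps preserve BK. Our cochleae were fixed on removal, so their cells could not regress during storage. The labelling reflects the state at collection, and we will analyse it conventionally.

An analyst blinded to sex will outline intact inner hair cells in the same apical region of each coil. We will subtract background, apply one detection threshold throughout, and measure BK puncta number and summed intensity per cell. Exclusions will be limited to damaged tissue and failed staining, decided before unblinding.

Measurements will be averaged within each animal. We will report the difference between sexes with a 95% confidence interval, accounting for staining batch. Neither a low-calcium group nor a correction for storage calcium is needed.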